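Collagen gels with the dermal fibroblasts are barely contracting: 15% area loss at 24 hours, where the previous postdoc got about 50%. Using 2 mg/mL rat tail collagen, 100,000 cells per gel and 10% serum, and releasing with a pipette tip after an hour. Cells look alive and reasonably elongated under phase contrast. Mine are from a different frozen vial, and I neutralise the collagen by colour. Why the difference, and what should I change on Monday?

My best bet is the cells, since vials differ in passage, donor and recovery, with neutralisation a close second. Elongated cells can still contract poorly, and judging pH by colour leaves room for variation.

On Monday, compare your cells with the postdoc's stock, if you can have it growing in time, each in collagen neutralised by colour and by measurement, in triplicate.

- Use low-passage, subconfluent cells, ideally two passages after thawing, and test for mycoplasma.
- Mix collagen with 10x medium on ice, titrate a spare portion to pH 7.2 to 7.4, and record the NaOH volume for reuse. Add cells last.
- Confirm the postdoc's gel volume, because cells per mL is what matters. For 500 µL gels, add a set with 200,000 cells.
- Check that released gels really float, as a stuck base restricts contraction. Precoating wells with 1% BSA helps.

Photograph at 0, 6, 24 and 48 hours, with a cell-free control. If the difference follows the vial, switch stocks, and if it follows neutralisation, keep the measured recipe.

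If everything stays weak, compare serum and collagen lots with the postdoc's, then try 1 to 1.5 mg/mL collagen, which compacts more readily. TGF-β1 pretreatment at 5 ng/mL for 48 hours makes a useful positive control, though it changes the phenotype.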